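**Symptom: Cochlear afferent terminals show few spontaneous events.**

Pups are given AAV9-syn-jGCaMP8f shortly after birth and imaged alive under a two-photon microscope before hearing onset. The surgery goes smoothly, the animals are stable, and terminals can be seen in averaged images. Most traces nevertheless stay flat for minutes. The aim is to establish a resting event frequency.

**Likely cause:** Expression is too weak for small transients to clear the noise, which can cut detected rates roughly tenfold. This explanation is unconfirmed, so check whether rates fall with baseline brightness.

**Remedy:** Switch to transgenic labelling with Snap25-GCaMP6s, or NeuroD1-Cre plus Cre-dependent GCaMP6f. A well-expressed older sensor serves this purpose better. Restricting analysis to labelled terminals will not retrieve hidden events, and positive immunostaining does not rule out the problem. Keep the virus for large differences between identically injected groups, and report its rates as lower bounds.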